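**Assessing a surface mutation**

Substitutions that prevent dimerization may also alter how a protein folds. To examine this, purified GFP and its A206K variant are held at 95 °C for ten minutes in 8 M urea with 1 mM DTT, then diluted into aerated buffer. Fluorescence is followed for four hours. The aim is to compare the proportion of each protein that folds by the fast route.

Dividing the fast amplitude by total recovery can underestimate this proportion. Even without deliberate chromophore reduction, immature protein can apparently mature after refolding, typically providing 10–20% of GFP recovery at around 0.02 min⁻¹. Fit three exponentials with free rates, retaining the third only if the data support it. Separately, denature each protein with 5 mM dithionite, dilute into aerated, dithionite-free buffer, and fit its reoxidation with one exponential. If that rate matches the protein's third rate within uncertainty, assign the third phase to maturation. Calculate the fast fraction from the two faster amplitudes alone, as A1/(A1 + A2).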